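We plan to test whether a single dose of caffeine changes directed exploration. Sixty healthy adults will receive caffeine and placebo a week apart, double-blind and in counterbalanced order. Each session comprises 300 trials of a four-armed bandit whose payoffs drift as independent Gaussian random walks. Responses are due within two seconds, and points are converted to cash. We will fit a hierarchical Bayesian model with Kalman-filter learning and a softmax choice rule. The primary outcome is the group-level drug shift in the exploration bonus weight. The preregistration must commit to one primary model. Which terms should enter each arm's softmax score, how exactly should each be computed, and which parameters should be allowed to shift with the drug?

Consider what happens after someone picks an arm. The payoff updates its estimated mean, and its variance shrinks. Before the next choice, every arm's variance grows by the diffusion variance. Neglected arms therefore become uncertain, and directed exploration means favoring them beyond their expected payoff.

The same choice also leaves a habit. People tend to return to recently chosen arms regardless of reward, and those are precisely the arms with low uncertainty. Unless the model gives repetition its own term, it will be counted as uncertainty avoidance. Caffeine could then appear to reduce exploration merely by strengthening habit.

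The usual remedy is a bonus for the last arm chosen. But an arm chosen two or three trials ago gets no such bonus, although it remains both familiar and relatively certain. Longer habits would still leak into your primary outcome. A decaying choice trace handles this with one extra parameter and includes simple repetition as a special case.

Other worries are smaller. Changes in randomness can go into the inverse temperature. Total uncertainty added equally to all arms cancels in the softmax. Counterbalancing protects against practice, and missed deadlines should be rare, requiring only that variances grow without a choice update. Freeing the filter's noise parameters, however, would let the uncertainty scale trade off against its weight.

I would register each score as inverse temperature multiplied by the sum of the predicted mean, a weighted predicted standard deviation and a weighted choice trace. Compute all before the choice, using the standard deviation of the latent mean, including diffusion but excluding observation noise. Start traces at zero each session, then move them by a fitted fraction toward one for the chosen arm and zero for the others. Fix the filter's parameters at the task's generating values. Give the inverse temperature, both weights and the trace rate hierarchical drug shifts. Before registering, simulate a drug effect on habit alone and check that the exploration shift stays near zero. I am fairly confident in this specification.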